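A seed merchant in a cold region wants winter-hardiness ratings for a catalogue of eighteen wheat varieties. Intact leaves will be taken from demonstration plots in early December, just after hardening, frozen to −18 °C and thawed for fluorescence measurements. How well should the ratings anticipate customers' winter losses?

The material is being accepted because it looks sound, with little regard to what it has been through. Yet earlier conditions set states that persist during testing. Melanoma cells that have been crowded can pass a viability test and still form poor tumours in mice.

Here intactness is the reassuring sign, and frost exposure is the overlooked history. Expect the ratings to follow losses only loosely, so that tender varieties may be advertised as hardy.

Wheat leaves become better predictors after weeks of natural frost, perhaps through changes in their photosynthetic membranes. The merchant should collect about ten undamaged leaves per variety in late winter, ahead of spring growth. Before ratings are printed, reaction-center density, trapping and electron transport should each correlate negatively with dissipation across varieties. Otherwise, the plots should be sampled again later.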